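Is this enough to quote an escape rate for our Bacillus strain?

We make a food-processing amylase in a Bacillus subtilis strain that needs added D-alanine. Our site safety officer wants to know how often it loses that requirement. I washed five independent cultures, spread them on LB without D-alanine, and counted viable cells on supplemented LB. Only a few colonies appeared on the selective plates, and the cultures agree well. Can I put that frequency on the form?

Measure it on osmoprotective agar first. D-alanine builds the wall, so weak-walled escapees may burst on LB, however well your replicates agree. Autoclave 75 g/L brain-heart infusion with 20 g/L agar, separately autoclave 200 g/L sucrose with 10 mM magnesium sulfate, and mix equal volumes. Plate the same washed cultures on both media, with and without D-alanine. Count until numbers plateau, confirm colonies on their original selective medium, and divide by viable cells plated. Quote the higher frequency. E. coli counts can differ roughly tenfold, but Bacillus needs its own measurement.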